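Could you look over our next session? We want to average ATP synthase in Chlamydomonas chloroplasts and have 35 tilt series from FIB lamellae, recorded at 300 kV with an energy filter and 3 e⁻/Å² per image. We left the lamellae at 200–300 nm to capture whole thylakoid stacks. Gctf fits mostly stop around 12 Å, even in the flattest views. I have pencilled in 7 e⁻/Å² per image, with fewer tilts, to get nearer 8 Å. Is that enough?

Your 200–300 nm lamellae are what stands out. Such a slab spans a range of defocus values, which probably washes out the outer Thon rings at any exposure. Between about 1 and 9 e⁻/Å², expect extra dose to lift the confidence score of untilted images while their fitted resolution barely moves. I would try thinner milling.

1. For each series, take the image at zero tilt relative to the lamella plane, and list its score and fitted resolution separately.
2. Measure local thickness in the tomogram and plot fitted resolution against it.
3. Mill to the thickness corresponding to 8 Å. If your plot never gets there, start at 180 nm or less, which is a working ceiling and no guarantee.
4. Confirm that the new lamellae are thinner and fit further. Compare doses only at matched thickness.

Collect in 3° steps over ±60°, giving 41 images at your present dose. The link with thickness is correlational and may differ in algae, so let your own plot decide how much of each stack to sacrifice.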